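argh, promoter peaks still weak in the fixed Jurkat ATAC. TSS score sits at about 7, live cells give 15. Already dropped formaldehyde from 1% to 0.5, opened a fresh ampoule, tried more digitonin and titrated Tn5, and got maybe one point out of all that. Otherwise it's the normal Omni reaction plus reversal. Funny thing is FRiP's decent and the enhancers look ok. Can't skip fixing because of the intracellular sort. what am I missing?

My best bet is tagmentation temperature. Omni's 37°C suits unfixed nuclei, but fixed ones can give weak promoters with decent FRiP and enhancers. Try 55°C for 30 minutes without shaking. Expect partial recovery, more mitochondrial reads and slightly less enhancer coverage. Jurkats at 0.5% may respond differently, so compare both temperatures on TSS score, FRiP and mitochondrial fraction, then stick to one. Keep live controls at 37°C.

Next, protein-rich promoter fragments can be lost through incomplete reversal, and short ones through bead selection. Try 65°C overnight with 1% SDS, 200 mM NaCl and 0.2 mg/ml proteinase K, then a column.

Then I'd suspect the staining, especially methanol or a kit fix/perm buffer that adds more formaldehyde. Use mild detergent alone and keep it cold.

To separate these, compare live, live plus reversal, fixed only, and fixed, stained and sorted cells. See where the score drops, and check existing data for missing fragments under 100 bp or GC dropout, which would implicate cleanup or PCR.

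If fixation itself is still responsible, try 0.1% for five minutes. Failing that, 7 with decent FRiP is usable between identically treated samples.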